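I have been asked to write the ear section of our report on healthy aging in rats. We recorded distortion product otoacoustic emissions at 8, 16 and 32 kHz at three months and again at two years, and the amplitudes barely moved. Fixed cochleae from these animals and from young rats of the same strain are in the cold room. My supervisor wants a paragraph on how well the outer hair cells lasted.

My first thought was to write that most survived. But old, well-hearing mice can keep nearly youthful emissions with half to three quarters of these cells gone at the nominally matching place. Loss can begin apically, so I trust my lower frequencies least. Whether rats do this is something I must check. I will stain whole mounts with phalloidin and for myosin VI, count outer hair cells per 100 micrometers from apex to base, and calculate survival as 100 × old density / mean young density at each place. Until then, I can report only maintained amplitudes.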